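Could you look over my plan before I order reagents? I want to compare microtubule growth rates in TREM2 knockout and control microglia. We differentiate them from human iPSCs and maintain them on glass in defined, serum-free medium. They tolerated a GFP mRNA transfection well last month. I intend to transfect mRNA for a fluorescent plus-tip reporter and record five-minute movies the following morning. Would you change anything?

I would go ahead with mRNA. Choosing it because microglia supposedly resist AAV can be a needless detour when the cells are neonatal mouse shake-off cultures in serum. In those, catalogue AAV-DJ with a single-stranded CBh cassette, at an MOI of 5 × 10^4, yields even, trackable expression by the second day with no evident rise in inflammatory markers. Even that varies from lab to lab and needs checking locally.

Your cells are human and serum-free, so you cannot count on that result, and you already have a delivery route they tolerate.

1. Use modified-nucleoside reporter mRNA with your existing transfection reagent.
2. Try a few amounts and take the lowest that gives separate comets, since excess reporter obscures the tips.
3. Inspect the pilot that evening and the next morning, then fix one imaging time for both genotypes.
4. Compare inflammatory and interferon-responsive transcripts in untreated, reagent-only and transfected wells.
5. Record both lines at similar reporter brightness, and repeat across independent differentiations.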